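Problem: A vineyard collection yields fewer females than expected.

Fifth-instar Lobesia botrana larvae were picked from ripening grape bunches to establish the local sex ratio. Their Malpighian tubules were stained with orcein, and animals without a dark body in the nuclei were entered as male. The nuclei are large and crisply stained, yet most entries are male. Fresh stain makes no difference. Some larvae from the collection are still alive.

**Likely cause:** Females may have been entered as males. Their W chromatin body is plain in third instars but can shrink from view in highly polyploid fifth-instar nuclei. Better staining cannot restore it.

**Remedy:** Sex the surviving larvae by dissecting for testes or ovaries, or rear them and sex the pupae. Time future collections for about the third instar.

On existing slides, survey many nuclei and accept even a small body as female if it is consistent. Reclassify the negatives as undetermined. Smaller nuclei are worth a look, although this is untested and finding nothing proves nothing. With F females and U undetermined among N larvae, report the female fraction as F/N to (F+U)/N. Discarding the undetermined group would discard the males.

**Check:** No standard correction exists, because the share of females missed is unknown. Blindly score fifth instars sexed by their gonads to find s, the proportion of females detected. If males never score positive, estimate the female fraction as F/(N × s).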